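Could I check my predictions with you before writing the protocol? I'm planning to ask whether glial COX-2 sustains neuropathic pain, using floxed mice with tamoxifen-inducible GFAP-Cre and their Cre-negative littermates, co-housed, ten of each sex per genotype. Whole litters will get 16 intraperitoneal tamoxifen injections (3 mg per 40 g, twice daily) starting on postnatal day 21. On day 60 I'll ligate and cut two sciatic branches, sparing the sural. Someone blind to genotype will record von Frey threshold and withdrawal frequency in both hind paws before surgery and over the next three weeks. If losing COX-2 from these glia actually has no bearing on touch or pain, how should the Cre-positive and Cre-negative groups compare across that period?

I'll start with what a weanling experiences: eight days of restraint, oil injections and about 75 mg/kg of tamoxifen per dose, just as puberty approaches. That could slow growth, disturb reproductive development and leave some lasting change in sensitivity. But Cre-negative littermates get the same exposure in the same cages, so it should move both groups together. Dosing ends around day 28 or 29, leaving about a month for the drug and injection-related irritation to subside. For this to separate the groups, it would have to act differently by genotype.

That brings me to the glial cell, since only in Cre-positive mice does it experience a week or so of nuclear recombinase. Cre can damage DNA, especially in dividing cells, and GFAP drivers also reach some neural progenitors. To affect the readout, though, it would have to cause lasting damage to sensory pathways or general health. Most of the targeted glia are dividing slowly if at all by then, and Cre returns to the cytoplasm well before surgery, so I think a measurable effect is unlikely. The deletion itself is permanent, so the wait does not undo it. If a difference did appear, tamoxifen-treated Cre-positive mice without floxed alleles would test this explanation.

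If glial COX-2 has no bearing on touch or pain, I would therefore expect the two genotypes to overlap throughout, within sampling variation. They should start with similar baselines. In the sural territory on the lateral side of the operated paw, both should show a marked fall in threshold and rise in withdrawal frequency within the first few days, persisting through week three. The opposite paw should change little, and equally in both. The sexes may differ somewhat, but I would predict a strong effect of injury with no genotype effect or genotype-by-time interaction.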